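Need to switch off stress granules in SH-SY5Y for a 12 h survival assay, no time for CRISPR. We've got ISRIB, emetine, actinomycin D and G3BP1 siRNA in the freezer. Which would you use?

I'd use ISRIB, at 200 nM, added 30 to 60 minutes before the stress and left in for the full 12 hours, with matched DMSO controls. It acts quickly and is the only one of your three drugs that cells usually tolerate well for that long.

It does depend on your stressor. ISRIB works against moderate eIF2α phosphorylation, such as that caused by thapsigargin, but often fails against high-dose arsenite, and raising the concentration rarely helps. It won't block eIF2α-independent granules, such as those from eIF4A inhibitors. Run a quick pilot with G3BP1 staining at about 1, 4 and 12 hours, and lower the stress dose if granules persist.

ISRIB also restores translation and blunts ATF4 induction, either of which can change survival. On its own, it therefore tests the integrated stress response, and can't show that granules are responsible.

For that claim, or if ISRIB fails, use siRNA, but order G3BP2 siRNA as well, because G3BP2 usually compensates for G3BP1 loss. Start with 10 to 20 nM of each, reverse transfect with RNAiMAX or similar, and stress at 72 hours alongside a non-targeting control. SH-SY5Y can transfect unevenly, so confirm knockdown by blot and score granules with another marker, such as eIF3b. Agreement between ISRIB and double knockdown would be much more persuasive than either alone.

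I'd leave the other two out of the survival assay. Emetine blocks granules well, but 12 hours of essentially irreversible translation arrest will affect survival itself. It is useful in the pilot, at about 10 µg/mL for an hour, to confirm that your foci behave like stress granules. Actinomycin D can suppress granules after hours of pretreatment, probably by depleting cytoplasmic mRNA, but it also blocks stress-induced transcription and readily triggers apoptosis in these cells.

Include unstressed wells for every treatment, and aim for a stress that kills 30 to 50% of cells so you can see shifts either way. Count live and dead cells directly, since MTT and ATP readings also respond to metabolic changes.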